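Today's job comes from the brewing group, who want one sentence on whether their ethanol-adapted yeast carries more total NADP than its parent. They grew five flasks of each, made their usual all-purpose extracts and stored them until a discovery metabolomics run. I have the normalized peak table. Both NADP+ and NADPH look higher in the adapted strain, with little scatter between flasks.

These cofactors can decay and interconvert after harvest, at rates that depend on the surrounding extract. Two strains need not lose equal fractions or suffer equal ion suppression, so tight replicates could still point the wrong way. I have little evidence on how likely that is in yeast.

First I'll see whether precursors and pentose phosphate intermediates conflict with an increase. Whatever they show, I need five new flasks per strain, because the stored material may already have changed.

I'll filter quickly into cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Three minutes on ice, followed by 9 µL of 15% ammonium bicarbonate per 100 µL, should stop enzymes while sparing NADPH. Cold centrifugation and targeted LC-MS follow the same day, with fresh standards for each form.

This needs validating in yeast. I'll spike each cofactor separately at extraction, watch for conversion, and calculate (spiked − unspiked) / added for both strains. If their recovery gap is well below the effect, the summed moles per unit protein will supply the brewers' sentence.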